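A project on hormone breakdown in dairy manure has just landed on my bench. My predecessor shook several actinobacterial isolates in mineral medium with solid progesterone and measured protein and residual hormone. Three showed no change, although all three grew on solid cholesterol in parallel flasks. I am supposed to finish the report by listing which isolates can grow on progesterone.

I cannot score those three yet. Growth on cholesterol does not show that progesterone was adequately delivered, even though progesterone is more soluble. Carrier needs vary with each strain and steroid, and one carrier cannot stand in for another. I will run each isolate on progesterone without carrier, with 0.5–1.5% methyl-β-cyclodextrin and with 0.05–0.5% tyloxapol, using tolerated levels and matched sterile and hormone-free controls. Reproducible net growth plus removal in any one condition counts as positive. The evidence comes from a few strains on other steroids, so these flasks must settle it for progesterone.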